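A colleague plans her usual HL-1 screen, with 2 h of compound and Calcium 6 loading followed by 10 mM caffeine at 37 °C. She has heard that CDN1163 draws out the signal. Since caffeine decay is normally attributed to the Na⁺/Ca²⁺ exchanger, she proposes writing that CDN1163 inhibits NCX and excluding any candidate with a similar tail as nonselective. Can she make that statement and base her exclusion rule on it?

She can report the slowing, but neither the NCX claim nor the exclusion rule follows from it. In this protocol, increasing CDN1163 gives taller peaks and stretches half-decay from a few seconds to almost a minute. Reduced extrusion through NCX is plausible but unproven. Caffeine holds RyR2 open, so SERCA could also sustain the signal by refilling stores that immediately empty again. If that is the cause, her rule would throw away compounds for the very activity she wants.

A defensible sentence would be, "CDN1163 increases the amplitude and prolongs the decay of caffeine-evoked signals in HL-1 cells."

For the screen, she should divide each baseline-subtracted peak by that of the DMSO control and report, at every dose, the time taken to fall halfway back. CDN1163 shows that a plate is responsive, but it is a clean 100% standard only if that time stays close to vehicle at her dose.

My recommendation is to delete the exclusion rule and send slow-decaying hits with the others to an NADH-coupled ATPase assay on cardiac microsomes.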